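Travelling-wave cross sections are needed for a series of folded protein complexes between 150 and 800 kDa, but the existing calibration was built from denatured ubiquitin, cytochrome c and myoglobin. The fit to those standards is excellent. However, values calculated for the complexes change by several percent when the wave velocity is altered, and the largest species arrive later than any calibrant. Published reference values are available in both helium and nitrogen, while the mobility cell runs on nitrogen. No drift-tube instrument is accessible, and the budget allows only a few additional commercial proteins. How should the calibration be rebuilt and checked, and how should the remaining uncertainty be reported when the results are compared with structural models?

Rebuild the calibration with native complexes that bracket your analytes in mobility, mass and charge. Denatured monomers respond differently to the wave, so their excellent fit says little about your extrapolated values.

Buy alcohol dehydrogenase (147 kDa), pyruvate kinase (about 232 kDa), glutamate dehydrogenase (336 kDa) and GroEL (801 kDa). Prioritise GroEL, although it needs careful cleanup. Spray them from 200 mM ammonium acetate under the same gentle settings as your samples, and use nitrogen reference values. Fit with the free IMSCal software, which accounts for velocity relaxation, and compare with the conventional power law.

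Repeat at three wave velocities, favouring slower waves that still separate well, and recalibrate at each. Then leave out each protein in turn and predict its cross section. Agreement within about 2 to 3% is reasonable, though omitting an endpoint tests extrapolation. Flag any analyte still outside the calibrated range.

Report each charge state with the gas, calibrants and settings. Combine repeatability across days, calibration error and reference uncertainty (about 3%) in quadrature, and show any residual velocity dependence. Totals near 4 to 5% are plausible.

Calculate model values in nitrogen, preferably by a trajectory method, and state their uncertainty separately. Models differing by less than the combined uncertainty cannot be distinguished, and flexible complexes may compact in the gas phase.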